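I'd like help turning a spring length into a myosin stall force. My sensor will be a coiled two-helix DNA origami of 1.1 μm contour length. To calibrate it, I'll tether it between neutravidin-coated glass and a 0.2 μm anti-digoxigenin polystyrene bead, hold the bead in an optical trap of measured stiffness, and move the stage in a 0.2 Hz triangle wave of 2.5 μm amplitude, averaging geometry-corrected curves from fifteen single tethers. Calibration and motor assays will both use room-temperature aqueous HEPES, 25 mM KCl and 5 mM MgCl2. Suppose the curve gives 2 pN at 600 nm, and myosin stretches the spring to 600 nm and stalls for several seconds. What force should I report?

I'll follow the force from the trap, through the bead and into the spring, looking for anywhere it could be lost. Some goes into viscous drag. The stage moves at 1 to 2 μm/s, depending on how amplitude is defined, so Stokes drag on a bead of 0.1 μm radius is roughly 0.002 to 0.004 pN. Even tripled near the glass, that is under 1% of 2 pN.

Next I wonder whether the spring stores force during calibration that would relax away during a stall. A DNA structure this size should relax its shape in roughly milliseconds, whereas each sweep takes 2.5 seconds, already comparable to the stall. A load of 2 pN is also well below that needed to unzip or shear well-paired DNA. The stage travel could take the tether near full extension, so I'd confirm that outward and return curves overlap in the existing data, but I have no particular reason to expect hysteresis at 600 nm.

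Finally, the curve has to transfer to the motor assay. The geometry correction deals with bead radius and tether angle, and matching temperature and salt, especially magnesium, preserves the spring's mechanics. At about 55% of contour length, the reading is also clear of the steepest part of the curve. With the motor stationary, its force equals the spring tension.

I would report a stall force of about 2 pN, with uncertainty combining trap calibration, variation between tethers, and the length error multiplied by the local slope at 600 nm.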